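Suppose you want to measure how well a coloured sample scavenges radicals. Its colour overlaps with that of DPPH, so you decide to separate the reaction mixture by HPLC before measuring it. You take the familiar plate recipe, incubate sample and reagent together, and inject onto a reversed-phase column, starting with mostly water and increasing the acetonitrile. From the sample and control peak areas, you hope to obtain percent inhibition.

Your separation is going to consume radical too. It turns DPPH into DPPH-H, and the more water you use, the more you lose. A plate recipe supplies only 50–200 µM, while the run can swallow a few tenths of a millimolar, sometimes much more. You may see nothing even at 1 mM.

So let your own system tell you what it needs. Keep acid out of the eluent and inject just DPPH in methanol, going from 0.5 to 3 mM in half-millimolar steps. Use the gradient and injection volume you intend for your samples. Measure the radical at 517 nm and the earlier DPPH-H peak at 330 nm, and plot their area ratio against concentration. It climbs, then flattens. Make sure your detector is still linear, and work on the flat part.

Think of 2.5 mM as your opening guess, since it has not been established across columns. Raise your antioxidant concentrations to match. Only then should you subtract the sample area from the control area, divide by the control area and multiply by 100.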